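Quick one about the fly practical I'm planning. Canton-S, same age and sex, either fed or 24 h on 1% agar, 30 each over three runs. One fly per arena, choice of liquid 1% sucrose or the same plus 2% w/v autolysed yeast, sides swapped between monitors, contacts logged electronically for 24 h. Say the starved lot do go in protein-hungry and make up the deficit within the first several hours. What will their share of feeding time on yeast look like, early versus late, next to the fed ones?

Both wells offer the same sucrose, but only one supplies protein, so protein-hungry flies should concentrate their early feeding there. Fed flies have no deficit to repair and give you the baseline. Yeast also adds calories, and a day on agar leaves flies short of energy too. Could that alter the pattern? It would draw them towards the same well and also fade as they refeed, so it would reinforce the protein hunger you're assuming. You'd only need to separate the two if you wanted to prove which nutrient they were after.

Once the deficit is made up, the extra pull of yeast goes. Plot yeast time over total feeding time per fly in bins of two or three hours, since a 24 h total will dilute the effect.

Expect the starved flies to spend a clearly larger share on yeast than the fed ones early on, probably well over half. That share should fall over several hours, ending close to the fed flies' lower, comparatively steady level.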